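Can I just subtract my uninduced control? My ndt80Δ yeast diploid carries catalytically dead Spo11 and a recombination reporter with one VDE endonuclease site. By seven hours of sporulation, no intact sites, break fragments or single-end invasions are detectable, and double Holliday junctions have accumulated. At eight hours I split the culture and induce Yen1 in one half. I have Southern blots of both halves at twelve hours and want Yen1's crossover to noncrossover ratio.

Yes, subtract it. Subtraction misleads when arrested cells keep making Spo11 breaks, probably because the induced nuclease also cuts young intermediates that become noncrossovers in the control. In that case, breakage must be stopped before induction. Your Spo11 is inactive, however, and your VDE sites and early intermediates were gone before you induced, so nothing supplies new ones.

Express each product as a percentage of lane signal, then calculate (induced crossovers − uninduced crossovers) / (induced noncrossovers − uninduced noncrossovers). A value near one indicates unbiased resolution at your reporter.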